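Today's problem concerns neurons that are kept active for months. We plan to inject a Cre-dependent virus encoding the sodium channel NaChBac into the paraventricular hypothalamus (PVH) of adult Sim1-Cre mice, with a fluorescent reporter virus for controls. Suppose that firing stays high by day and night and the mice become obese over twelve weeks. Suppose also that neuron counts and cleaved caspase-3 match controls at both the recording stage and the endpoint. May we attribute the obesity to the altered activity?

We may, and it is worth seeing why. There is a similar-looking experiment in which that conclusion would be premature. If you delete the GABA-A γ2 subunit from the adult mouse PVH, the neurons depolarize and the animals become obese, but apoptosis is abundant by eight weeks and tissue has disappeared by twelve. You then have altered signaling and a lesion together, and body weight cannot separate them.

Our mice keep their γ2. They express NaChBac, which raises PVH firing without increasing cleaved caspase-3, and their neuron counts are normal through the endpoint. Whatever kills neurons after γ2 deletion, there is no lesion here to account for. So we analyze this as an ordinary manipulation of activity.

First, map reporter expression in every mouse. Apply targeting criteria that you set in advance, and have someone who cannot see the weights decide which injections qualify.

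Second, summarize firing separately for day and night in each group. Treat cells as nested within mice, because ten neurons from one animal do not amount to ten independent experiments.

Third, compare the weekly weight curves with a repeated-measures model. The term you care about is the interaction between treatment and time, which tells you whether the groups gain weight differently. Keep age, sex, diet and housing matched.

Fourth, measure body composition to establish how much of the gain is fat. Measure food intake and energy expenditure as well, so that you can describe where the surplus comes from.

Fifth, report the difference in weight gain with its confidence interval, and show the histology you already have beside the recordings.

Notice that we have no reason to change the mouse line or shorten the experiment. The neurons are present, their firing is changed, and the controls received the same surgery. We conclude that holding PVH Sim1 neurons at high activity causes obesity.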